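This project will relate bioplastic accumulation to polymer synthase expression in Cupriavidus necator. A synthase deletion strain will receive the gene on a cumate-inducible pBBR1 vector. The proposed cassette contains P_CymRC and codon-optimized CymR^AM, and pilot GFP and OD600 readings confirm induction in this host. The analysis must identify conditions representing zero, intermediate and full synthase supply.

A quick analysis would label uninduced cultures as zero synthase and could credit their polymer to another enzyme. Yet the S110G and A171V substitutions in CymR^AM increase basal expression and narrow the titration range on pBBR1 in E. coli and Burkholderia.

We will therefore first restore Ser110 and Ala171, preserving P_CymRC and the rest of the codon-optimized cassette. This should be the tightest option, but the ranking cannot be assumed in Cupriavidus. We will test it against the evolved and canonical circuits on an identical backbone and check for cumate degradation.

Reporter cultures will receive solvent or 2 to 200 µM cumate, extended until output plateaus. The response will be background-subtracted fluorescence divided by background-subtracted OD600. Basal level, maximum and graded range will be separate endpoints.

Uninduced synthase cultures will be assessed by western blot, then by polymer content relative to a synthase-free control. Meaningful excess polymer will prompt single-copy integration and retesting, even without a band. Empty-circuit and circuit-free controls, each with and without cumate, will reveal effects of the repressor itself.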